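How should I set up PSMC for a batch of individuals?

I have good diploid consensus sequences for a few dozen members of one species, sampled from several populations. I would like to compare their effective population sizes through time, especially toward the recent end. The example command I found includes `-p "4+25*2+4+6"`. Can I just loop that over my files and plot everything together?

Make it three runs per file, and decide afterward which to keep for each individual.

Your command ties the first four time slices to a single size. Sometimes this yields a hugely inflated recent interval that reads as a boom and crash. People usually advise breaking up that first block, but doing so can also put a spike into a previously clean curve. Which way it goes varies within a species, so any blanket setting may spoil some samples.

Keep your other options identical and loop over these patterns:

- `"4+25*2+4+6"`
- `"2+2+25*2+4+6"`
- `"1+1+1+1+25*2+4+6"`

Don't drop the first. The other two can agree precisely because both are split.

Draw one panel per individual with all three curves, and look for a recent step towering over those beside it. If it goes away in any run, it is probably an artifact. Keep the run with the mildest such step. Dividing the step's height by its taller neighbor's gives a handy score, though there is no established cutoff. If nothing sticks out, stay with your original pattern. Leave wide humps alone, and don't choose by which story you like.

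Now make sure the three runs agree further back in time and that your choices look similar within populations. Bootstrap using each individual's chosen pattern. Call a period unresolved if its spike never goes away, and reserve growth, structure or admixture as explanations for features that cover several steps and withstand the comparison.

When writing up, show the chosen curves, give your rule and everyone's pattern, and put the rest in a supplement. Verify any recent difference between individuals with both on the same pattern.

Adjusting mutation rate or generation time won't help with spikes, since it only stretches the axes. No pattern rescues the last thousand generations or so. It also isn't established how often splitting backfires, or that the smoothest curve is true, so check the young end against a multi-genome method such as SMC++.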